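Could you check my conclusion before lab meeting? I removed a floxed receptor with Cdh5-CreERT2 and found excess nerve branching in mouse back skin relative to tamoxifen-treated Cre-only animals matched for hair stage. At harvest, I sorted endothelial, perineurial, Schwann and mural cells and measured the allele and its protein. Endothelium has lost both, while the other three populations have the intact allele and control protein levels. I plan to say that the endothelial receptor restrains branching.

Go ahead with that statement. Such an attribution becomes unsafe when the driver also removes the receptor from perineurium, the VE-cadherin-expressing nerve sheath, where receptor loss can change branching. Choosing between the two sites then takes a more selective driver.

Your perineurial cells demonstrably retain both the gene and its protein, as do the Schwann and mural cells, so that explanation does not apply under your regimen. Present the usual comparison of mutants and controls, with each mouse as a replicate, and show the deletion measurements alongside it.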